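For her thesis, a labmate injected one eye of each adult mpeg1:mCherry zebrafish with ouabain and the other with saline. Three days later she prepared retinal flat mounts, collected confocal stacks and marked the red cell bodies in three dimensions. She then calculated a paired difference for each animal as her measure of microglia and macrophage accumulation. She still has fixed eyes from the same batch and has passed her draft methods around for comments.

Repeat the counts with L-plastin staining, and include each labelled cell whether or not it shows mCherry. Three days after a destructive lesion, the reporter leaves many apparent macrophages unmarked, although it covers essentially all leukocytes in control retina. Pairing cannot cancel an error that falls on the injured eye, and confocal imaging cannot recover a signal that a cell lacks.

She should stain the remaining retinas with anti-L-plastin, a far-red secondary and DAPI, and confirm that the antibody penetrates the full depth. She should then count intact nuclei enclosed by L-plastin in matched regions, skipping ingested pyknotic ones. Swelling distorts densities, so she should avoid dividing by tissue volume.

Some eyes should be kept for sectioning, because L-plastin also marks other leukocytes. If Mpx reveals few neutrophils and H&E shows mostly vacuolated cells containing debris, she can interpret the count as approximately microglia plus macrophages. If not, she should report total leukocytes.

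There is no established correction factor for her old counts, so she should measure the mCherry-negative fraction in the new stacks.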